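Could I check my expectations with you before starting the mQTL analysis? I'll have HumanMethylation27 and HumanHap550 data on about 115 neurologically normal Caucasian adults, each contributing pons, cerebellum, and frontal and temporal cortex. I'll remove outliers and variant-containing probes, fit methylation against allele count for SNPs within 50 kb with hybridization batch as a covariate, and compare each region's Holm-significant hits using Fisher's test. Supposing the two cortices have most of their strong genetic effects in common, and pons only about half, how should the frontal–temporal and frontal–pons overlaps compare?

The significance threshold determines how much true sharing will be visible. With roughly half a million SNP–CpG pairs, Holm correction requires p near 10⁻⁷, which in 115 donors means a SNP explaining about 22% of methylation variance. An effect of that size will be detected about half the time, whereas one explaining 40% will almost always pass. Even identical regions would therefore overlap incompletely, but with similar noise and sample sizes this loss affects both comparisons alike.

Using the same donors could inflate sharing, because a chance alignment of genotype with a person's methylation can recur across regions. However, Holm correction limits the chance of any false hit to about 5% per region under a sound model, against probably hundreds of real hits or more. Correlated noise will help some borderline effects pass together, but pons shares those donors too, and this is unlikely to rival a nearly twofold difference in strong effects.

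Fisher's p-values will run out of useful range. If each region yields 2,000 pairs, chance predicts about eight in common, so both comparisons will be overwhelmingly significant, with linked SNPs exaggerating this further. Shared proportions, preferably counted once per CpG, are the useful comparison.

The frontal–temporal overlap should be clearly larger. Taking true sharing as 90% and 50%, and redetection as roughly 70–85%, about 65–75% of frontal hits should recur in temporal cortex and 35–45% in pons, both far above chance.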